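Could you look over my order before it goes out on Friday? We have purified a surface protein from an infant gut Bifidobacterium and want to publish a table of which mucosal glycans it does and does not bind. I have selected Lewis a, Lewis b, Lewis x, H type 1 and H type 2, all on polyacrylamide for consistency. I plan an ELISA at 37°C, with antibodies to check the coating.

Keeping to one carrier is customary, but it can hide a ligand that would bind on another. Even a well-stained coating may be unusable by your protein.

Add the human serum albumin versions of all five to Friday's order, plus both unconjugated carriers for background subtraction. Run the pairs together at 37°C and 4°C, and include typed secretor and nonsecretor saliva to see natural presentation. Give each carrier and temperature its own table column. Any repeatable, specific signal counts as binding. Reserve negative calls for glycans blank throughout, with sound controls and no conflicting saliva result.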